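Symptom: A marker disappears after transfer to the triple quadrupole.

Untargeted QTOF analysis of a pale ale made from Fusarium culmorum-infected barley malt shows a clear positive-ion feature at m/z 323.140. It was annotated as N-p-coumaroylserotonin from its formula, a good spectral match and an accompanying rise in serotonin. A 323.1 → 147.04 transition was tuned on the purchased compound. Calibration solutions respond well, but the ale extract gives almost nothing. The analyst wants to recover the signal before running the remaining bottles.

Likely cause: The method is tuned to an isomer of the marker. The C19H18N2O3 compound in such beer can give cinnamoyl at m/z 131.050, whereas coumaroylserotonin gives coumaroyl at 147.044. The missing oxygen sits on the amine half, so the precursor mass is unchanged. Neither elevated serotonin nor a broadly similar spectrum distinguishes the two.

Remedy:

1. Open the ale's own product spectrum and locate the acyl ion. This is the deciding step.

2. Subtract that ion from 323.139. An ion at 131.049 leaves 192.090, indicating cinnamoyl with oxygenated serotonin or an isomer. An ion at 147.044 leaves 176.095, indicating coumaroyl with serotonin. An ion at 163.039 leaves 160.100, indicating caffeoyl with tryptamine.

3. If the ion is cinnamoyl, monitor 323.1 → 131.05 and try products 103.05 and 77.04 as qualifiers. Record the full gradient, since the standard's retention time may not apply.

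4. Optimize collision energies with the ale extract. Retain 323.1 → 147.04 during development to show where the coumaroyl isomer elutes.

5. Search for relatives with the same acyl group. A slightly later peak at 307.144 may be cinnamoylserotonin. Look for fragments at 131.050, 103.055 and 77.039, plus an amine ion at 177.103 from loss of 130.042.

6. Add authentic coumaroylserotonin to the extract. If it forms a separate peak with a different acyl ion, the original annotation is excluded.

7. Verify that the new transitions coelute with the untargeted feature under the same chromatography and are stronger than in ale from uninfected malt.

8. Rename the marker as a putative oxygenated cinnamoyl-serotonin derivative. Use relative responses until a matching standard is available, because the amine and its oxygen positions remain unconfirmed.

This behavior has not been established across cultivars or fungal isolates. Other materials may contain real coumaroylserotonin, so repeat the first two steps whenever the matrix changes.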